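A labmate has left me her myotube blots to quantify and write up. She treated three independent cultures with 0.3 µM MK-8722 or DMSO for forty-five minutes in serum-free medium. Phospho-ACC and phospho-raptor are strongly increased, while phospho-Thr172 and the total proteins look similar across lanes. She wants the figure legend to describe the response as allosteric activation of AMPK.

I'll quantify these normally and keep her interpretation. Energy stress becomes a competing explanation when MK-8722 reaches a few micromolar or more, where AMP can contribute to activation and rising Thr172 phosphorylation is the warning sign. Her brief treatment used only 0.3 µM, and the substrates responded strongly with Thr172 flat. That is the expected pattern for allosteric activation, so nothing needs repeating. I'll normalise each phospho-band to its total protein, calculate fold change over DMSO for each culture, and state the dose and time in the legend.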